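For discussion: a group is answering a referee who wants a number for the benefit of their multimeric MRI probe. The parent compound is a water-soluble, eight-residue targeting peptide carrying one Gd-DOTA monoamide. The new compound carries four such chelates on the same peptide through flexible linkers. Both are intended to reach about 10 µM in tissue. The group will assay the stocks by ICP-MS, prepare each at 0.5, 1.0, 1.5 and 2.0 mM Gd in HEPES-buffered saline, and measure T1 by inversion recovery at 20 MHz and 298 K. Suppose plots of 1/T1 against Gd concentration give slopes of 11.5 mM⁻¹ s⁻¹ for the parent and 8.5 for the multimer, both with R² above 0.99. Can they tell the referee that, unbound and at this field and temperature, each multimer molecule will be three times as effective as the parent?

The slopes are per gadolinium, so the multimer gives 4 × 8.5 = 34 per millimolar of molecules, against 11.5 for the parent, a ratio of 2.96. The arithmetic works, provided both slopes describe separate molecules as they would exist at 10 µM.

The multimer's 8.5 is reasonable for chelates on flexible linkers. The parent is the odd one. A Gd-DOTA monoamide on an eight-residue peptide, with one slowly exchanging water, would typically give about 5 to 7 under these conditions. Flexibility can explain why the larger molecule gains little, but hardly why the smaller one beats it.

Could the concentrations be wrong? ICP-MS should exclude an error that large. Free gadolinium would have to make up most of the metal to lift the slope so far, which is implausible for a purified DOTA complex. Buffer, field and temperature are shared, and there is no protein to bind.

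What is not shared is the peptide concentration. At equal gadolinium, the parent is at 0.5 to 2 mM, four times the multimer's concentration, and it has only one hydrophilic chelate to discourage its peptide from self-associating. Soluble aggregates would tumble more slowly and raise its relaxivity, so being water soluble does not clear it. Nor does the high R², because a compound that is already mostly associated at 0.5 mM can give an excellent straight line. The lowest point is fifty times the intended concentration, where such aggregates could fall apart. If the free parent were 6, for illustration, the advantage would be nearly sixfold.

I would not give the referee threefold as the unbound value yet. I am confident these data do not establish it, and I think parent self-association is the likeliest explanation, although it remains an inference. Have them extend both series down to about 10 µM of compound against a matched buffer blank. There, slopes of 11.5 and 6 would add 0.115 and 0.06 s⁻¹ to a typical background near 0.35 s⁻¹, which careful inversion recovery can distinguish. They should quote the per-molecule ratio from that dilute range.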